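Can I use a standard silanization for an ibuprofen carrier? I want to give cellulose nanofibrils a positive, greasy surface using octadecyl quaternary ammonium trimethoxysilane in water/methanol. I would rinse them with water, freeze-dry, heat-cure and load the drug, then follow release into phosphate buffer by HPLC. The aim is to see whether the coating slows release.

Use pH 8 in place of the standard pH 4. For one nanofibril type at least, acidic treatment followed by rinsing before curing leaves virtually no silane, so your release curve could describe uncoated cellulose. At pH 8, that material turns positive and keeps its silane, though it contains particles around 10 µm.

Mix the silane solution at pH 8 for 2 h at room temperature, stir with the fibrils for 24 h, and work up as planned. Load the ibuprofen once a sample washed in water and ethanol shows a positive zeta potential and stronger infrared bands near 2850 and 1467 cm⁻¹ than untreated fibrils.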